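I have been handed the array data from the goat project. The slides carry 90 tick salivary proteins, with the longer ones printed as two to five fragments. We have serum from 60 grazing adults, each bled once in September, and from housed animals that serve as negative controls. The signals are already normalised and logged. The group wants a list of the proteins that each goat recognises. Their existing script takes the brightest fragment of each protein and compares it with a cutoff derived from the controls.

Does taking the maximum lose anything I need? It could if I were comparing ages. A fragment that is high from the start, perhaps saturated, can win at every visit and conceal rises in the others. Then I would check whether the fragments moved together and consider averaging all their log signals.

But these goats were bled once, and the question is whether a protein is recognised at all. One convincingly bound fragment answers that, and averaging could bury it among silent ones. I will keep the maximum, score the controls identically and produce the list.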